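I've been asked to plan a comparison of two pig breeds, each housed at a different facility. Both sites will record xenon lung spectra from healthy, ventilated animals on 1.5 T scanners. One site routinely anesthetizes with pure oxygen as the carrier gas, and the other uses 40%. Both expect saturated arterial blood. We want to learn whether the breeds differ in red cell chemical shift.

Ordinarily I'd compare group means, but that would confuse breed with oxygen. At 3 T, supine pigs show about 2 ppm less shift on pure oxygen than on 40%, despite saturated arteries and contrary to the direction in human blood. Equal oximeter readings won't protect me.

Our field strength differs, so I'll check with a 40%, 100%, 40% sequence, measuring arterial oxygen pressure before every spectrum. A reversible change would justify our own pig calibration against pressure. For the breed comparison itself, both facilities will use the same oxygen fraction.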